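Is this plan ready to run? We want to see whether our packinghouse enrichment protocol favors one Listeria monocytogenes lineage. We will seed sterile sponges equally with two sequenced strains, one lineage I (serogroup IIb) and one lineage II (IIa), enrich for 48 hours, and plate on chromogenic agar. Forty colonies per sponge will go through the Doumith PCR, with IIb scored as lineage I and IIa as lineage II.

**Best answer:** You are letting a marker stand for ancestry, so it is worth asking what else could carry it. That shortcut inflates a count whenever the sample holds a second, overlooked population with the same marker. Among wild packinghouse isolates, lineage III can be common, and some of its strains carry ORF2819 and type as IIb. A novel sequence type from such a place needs its lineage assigned from sequence.

Your sponges, however, start sterile and receive just two known strains. There is no lineage III to be miscounted, and a IIb colony must descend from the lineage I strain you added. Run the PCR with its ordinary controls, score the colonies as proposed, and compare the recovered proportions with the starting ratio.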